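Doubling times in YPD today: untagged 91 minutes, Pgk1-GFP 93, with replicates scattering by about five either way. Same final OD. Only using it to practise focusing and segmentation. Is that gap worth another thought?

No, a two minute gap is well inside your five minute scatter, and the cultures reach the same final OD. Even a real difference that small wouldn't matter for practising focusing and segmentation, so go ahead and image.

Pgk1-GFP suits the job because it is bright and fills the cytoplasm. Use cells at an OD600 of about 0.3 to 0.6 in synthetic complete medium, since YPD gives a high fluorescent background, and hold them still on concanavalin A coated glass or a 2% agarose pad. Start with low illumination and 50 to 100 ms exposures, adjusting to avoid saturated pixels.

The vacuoles will look dark, so add a hole filling step if you segment by thresholding. Save a few short z stacks with matching brightfield images too, as they let you see how focus affects the outlines and the separation of mothers from buds.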